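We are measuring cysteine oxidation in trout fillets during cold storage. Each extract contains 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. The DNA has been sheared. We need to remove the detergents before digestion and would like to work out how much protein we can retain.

Begin with what makes protein leave solution. In SP3 cleanup, ethanol drives protein onto carboxylate magnetic beads. Beads and SDS-coated proteins are both negative, so charge alone predicts heavy loss, as does native albumin's tolerance of ethanol. However, these proteins are unfolded. Ethanol probably aggregates them while loosening bound detergent, and concentrated buffer screens the repulsion. Expect about 90% capture or better at pH 6.0, without adjustment.

Mix the extract with 40 µl of beads at 50 µg/µl for five minutes. Add 400 µl of absolute ethanol, giving 400/640, or about 63%. Shake for five minutes and separate magnetically for two.

All protein is now either captured or in the liquid, so:

Unbound fraction = supernatant concentration × supernatant volume / input mass.

A 10% loss therefore corresponds to 20 µg in 640 µl, or about 0.03 µg/µl. So weak a signal needs matrix-matched standards or a gel. Make this check on one extract first, because the supporting evidence comes from albumin and mammalian lysates, and the mechanism remains unproven.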